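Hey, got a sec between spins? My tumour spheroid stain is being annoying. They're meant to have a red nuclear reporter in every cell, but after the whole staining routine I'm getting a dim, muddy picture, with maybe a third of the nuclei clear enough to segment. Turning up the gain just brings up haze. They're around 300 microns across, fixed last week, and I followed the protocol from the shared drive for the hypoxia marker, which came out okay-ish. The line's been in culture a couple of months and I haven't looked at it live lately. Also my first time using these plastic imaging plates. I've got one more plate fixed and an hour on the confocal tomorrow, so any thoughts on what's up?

My best bet is light scattering, since a confocal only sees about 50 to 80 microns into an uncleared spheroid. Scroll through a stack, and compare with live spheroids if you have any.

- If the outer nuclei are crisp and deeper ones fade, clear them. Try fructose-glycerol (60% glycerol, 2.5 M fructose) overnight, or 80% glycerol.
- If even the nearest nuclei are blurry, including in DAPI, suspect the plate. Thick or curved plastic ruins focus, so move the spheroids onto a #1.5 coverslip with a spacer.
- If DAPI is sharp but red is uniformly weak, check the protocol for methanol, heat retrieval or peroxide, which can damage the reporter. Skip that step if possible, or use a matching anti-RFP with a far-red secondary.
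- If bright and blank nuclei sit side by side, also in live cells, the line is losing expression. Sort it or thaw an early vial.

Hypoxic cores can also be dim because the reporter needs oxygen to mature, so segmenting on DAPI is safer anyway.

Tonight, put a few spare spheroids in DAPI for a couple of hours, then clear half. Tomorrow, compare both on glass with your stained ones, using a 20x objective and a 1 Airy unit pinhole. Keep the remaining wells in PBS, so you can cut 15 micron cryosections if the cores stay murky.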